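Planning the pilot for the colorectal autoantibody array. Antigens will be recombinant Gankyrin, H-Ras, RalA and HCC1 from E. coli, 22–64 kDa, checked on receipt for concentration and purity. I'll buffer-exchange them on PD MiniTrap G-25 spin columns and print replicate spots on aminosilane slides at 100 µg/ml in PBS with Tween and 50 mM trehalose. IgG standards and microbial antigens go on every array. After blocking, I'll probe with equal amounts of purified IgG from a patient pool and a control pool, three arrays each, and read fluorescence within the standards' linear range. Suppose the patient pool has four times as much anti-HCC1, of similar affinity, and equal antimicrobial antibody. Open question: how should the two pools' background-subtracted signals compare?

Following the antigen first, proteins of 22–64 kDa are well above the roughly 5 kDa exclusion limit of G-25, so they should emerge in the void volume. The column is gentle and unlikely to degrade them, although some protein may stick or aggregate in the new buffer, and more will wash off the slide. Both pools meet spots printed from the same preparation, however, so losing even half the HCC1 would lower both signals without changing their ratio. Loss would matter only if it left the control signal near background. Measuring concentration after the exchange will catch any gross loss.

Next, the antibody has to find those spots. Equal IgG loading preserves your fourfold difference, and similar affinity means a similar fraction is captured. If the antigen sites approached saturation, the ratio would shrink even with fluorescence inside the standards' linear range. Specific autoantibodies are usually a tiny fraction of total IgG, so I would expect low occupancy, and a second dilution would confirm it.

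Finally, some IgG may bind residual E. coli protein or stick to the spot itself, and subtracting the surrounding background will not remove that. If this contribution equalled the control's true anti-HCC1 signal, fourfold would read as 2.5-fold, whereas at a tenth it would read as about 3.7-fold. With purity-checked antigen and blocked slides, I would expect modest compression, provided the control pool has measurable anti-HCC1. Your other E. coli-derived spots will give a rough indication of that floor.

You should see HCC1 signals about four times higher with the patient pool, perhaps somewhat less, while the microbial spots and IgG standards are about equal between pools. Nothing in your supposition predicts a difference for Gankyrin, H-Ras or RalA. The pilot is reasonable as planned.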